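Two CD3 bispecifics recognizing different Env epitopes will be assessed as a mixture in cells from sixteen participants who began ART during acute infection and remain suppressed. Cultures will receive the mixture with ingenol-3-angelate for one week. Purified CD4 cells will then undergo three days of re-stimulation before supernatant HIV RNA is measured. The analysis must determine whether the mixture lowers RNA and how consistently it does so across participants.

Interpretation will rest on each participant's response to the PKC agonist alone. That pretreatment can depress re-stimulated RNA, potentially concealing the mixture's activity even against a matched control.

Every participant will therefore contribute replicate vehicle (V), agonist-only (A), agonist-plus-control-bispecific (C), and agonist-plus-mixture (T) cultures under continuous antiretroviral cover. The control concentration will equal the mixture's total. All arms will be re-stimulated at equal viable CD4 counts.

While T remains masked, participants will be flagged if A/V falls below a prespecified bound based on replicate variation. We will verify that C/A is approximately one and that C leaves measurable room above the quantification limit. Efficacy will be expressed as 100 × (1 − T/C), using medians and a rank test.

Tables will show the whole cohort and each flag group. Absent reductions in flagged participants will be classed as inconclusive, and enrollment will allow for roughly half being flagged. Because that allowance rests on little evidence, we will report the observed fraction and retain everyone. Reduced RNA alone will not be taken as proof of killing.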